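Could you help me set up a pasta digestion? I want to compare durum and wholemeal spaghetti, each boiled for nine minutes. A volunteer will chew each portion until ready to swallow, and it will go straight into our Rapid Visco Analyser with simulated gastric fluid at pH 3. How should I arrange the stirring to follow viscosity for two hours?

Think first about what you are loading: one sticky mass in a watery liquid. When a stirrer meets such a mass in a smooth vessel, the two can simply travel together, probably because nothing holds the mass back long enough for it to tear.

Chewed bread can behave this way in the ordinary cup, and I suspect chewed spaghetti will too. Breakdown would be delayed, and you might report a difference in digest viscosity that really reflects how two lumps ride. I can't tell you whether the readings would be high or low.

Keep the standard paddle and give it something to work against. Fix three plastic baffles, each 1 × 1 × 50 mm, vertically to the cup wall, 120° apart, leaving about 1 mm of clearance. Start at 120 rpm and 37 °C, logging every second. Pasta is untested, so use a pilot to check that nothing rides on the paddle and that firm pieces don't jam it. Compare the spaghettis by their final baselines, and save the brief spikes, which probably mark fragments catching and give a qualitative record of disintegration.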